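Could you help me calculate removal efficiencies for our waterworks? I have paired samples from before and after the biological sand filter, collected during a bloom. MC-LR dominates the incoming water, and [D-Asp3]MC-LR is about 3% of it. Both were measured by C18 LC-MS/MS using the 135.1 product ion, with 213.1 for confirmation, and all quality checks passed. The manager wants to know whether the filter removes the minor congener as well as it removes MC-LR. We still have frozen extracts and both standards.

A quick calculation could assign to [D-Asp3]MC-LR a removal efficiency that belongs to a mixture. MC-LR can occur with dmAdda isomers, which lack an Adda backbone methyl. They share precursor 981.5 and both your product ions, and some elute with your analyte, so the quality checks can still pass. If they amounted to 1% of MC-LR, your 3% peak would be about one-third interference, assuming equal response. That error cancels only if the filter removes them and the analyte in equal proportion.

1. Rerun both sets of extracts with 981.5 → 539.3 as quantifier and 981.5 → 375.2 as qualifier. This is the essential change, because that pair locates the missing methyl. Add 599.4 for confirmation and retain 135.1 for comparison.
2. Include the counterparts shifted by 14 Da, which are 553.3, 361.2 and 585.3. Their coincidence under the analyte signals dmAdda isomers.
3. Verify that [Dha7]MC-LR is resolved, as it contributes to 539.3. If you lack that standard, look near the MC-LR retention time.
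4. Determine quantitation limits for the weaker, selective ions. Filtered water may require a more concentrated extract or longer dwell times.
5. Obtain three concentrations per extract, from 539.3, 375.2 and 135.1, each against the authentic standard. The first two should coincide, while extra signal from 135.1 suggests isomers. Use actual inlet and outlet samples, since spiked clean water cannot expose this.
6. Calculate percent removal as 100 × (1 − outlet/inlet) from the 539.3 concentrations. Where the outlet is below the quantitation limit, substitute that limit and report a minimum removal.
7. Compare with MC-LR removal pair by pair, and give the uncertainty of the difference.

Your water may contain little dmAdda, as typical levels are poorly known. The assignments also rest on fragmentation without authentic standards, so validate the transitions and elution order locally.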